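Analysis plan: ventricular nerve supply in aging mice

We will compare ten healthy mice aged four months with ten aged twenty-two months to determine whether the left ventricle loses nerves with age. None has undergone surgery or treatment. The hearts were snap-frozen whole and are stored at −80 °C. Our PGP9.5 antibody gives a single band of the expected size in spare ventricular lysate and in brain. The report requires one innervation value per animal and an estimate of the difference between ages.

The primary outcome will be nerve fiber density in sections. A homogenate blot is unsuitable because PGP9.5 is UCHL1, which cardiomyocytes also express. They account for roughly three quarters of it in healthy young mouse myocardium.

A band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share and N and M are the neuronal and non-neuronal fold changes. If f is 0.25, losing half the nerves lowers the band by only about an eighth. Neither a loading control nor the brain control resolves this.

1. No heart will be homogenized until tissue has been reserved for sections. We will cryosection and post-fix a test piece to check fiber preservation.
2. Sections will be co-stained for PGP9.5, cardiac troponin T to identify myocytes, and tyrosine hydroxylase to identify sympathetic fibers.
3. Fields will be matched for region, wall depth and orientation. Thresholds will be set against myocyte staining at both ages.
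4. Only fiber-shaped profiles outside myocytes will be counted, since whole-field intensity would bring the muscle signal back in.
5. Fiber area will be divided by myocardial area, averaged per heart and divided by the young group's mean. We will report the age difference with its confidence interval.
6. Myocyte size will be reported alongside density, because larger cells in old hearts could spread the same nerves more thinly.
7. We will verify that the masks exclude PGP9.5-positive myocytes and that tyrosine hydroxylase supports the result.

If sections prove unusable, we will blot tyrosine hydroxylase against total protein and call it sympathetic marker abundance, since expression per fiber can vary. Any PGP9.5 band will be labeled total myocardial UCHL1.

The myocyte share rests on limited evidence from young mice. Establishing the neuronal share in old hearts would require denervated or cell-specific knockout tissue.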